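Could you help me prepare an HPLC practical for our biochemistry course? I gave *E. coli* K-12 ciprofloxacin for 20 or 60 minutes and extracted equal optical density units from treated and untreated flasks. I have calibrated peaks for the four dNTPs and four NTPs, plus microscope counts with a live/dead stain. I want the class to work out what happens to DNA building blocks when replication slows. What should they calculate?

Have them calculate total NTPs per intact cell first. If ciprofloxacin leaves this unchanged, they can divide each dNTP by total NTPs and compare flasks. Otherwise, they should compare dNTPs per intact cell. Skipping this check risks a false shortage, because optical density includes dead, emptied cells and any NTP increase shrinks the ratios.

Ciprofloxacin targets topoisomerases, so ribonucleotide reductase can keep making precursors that go unused. Expect some buildup, possibly in dCTP and dTTP. Reports disagree, however, so check all four yourself before writing the answer key.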